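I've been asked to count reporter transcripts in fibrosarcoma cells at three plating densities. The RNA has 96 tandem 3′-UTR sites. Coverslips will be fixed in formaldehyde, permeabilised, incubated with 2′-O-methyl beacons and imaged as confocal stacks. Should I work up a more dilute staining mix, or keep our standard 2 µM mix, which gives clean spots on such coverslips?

All the samples get a probe that binds the thing being counted, and a measuring reagent can change what it measures. Bafilomycin, used to gauge cellular recycling by blocking its last step, also turns up a signal that starts the process, probably through oxidative stress. These beacons have a similar habit. Electroporated into living fibrosarcoma cells at 1.6 µM or more, they raise this reporter's mRNA and protein within a day, probably by stabilising the RNA. That is why live work uses about 0.4-0.8 µM.

But the effect needs a cell that is still making and degrading RNA. Mine will be fixed before they meet any beacon, so their transcript numbers are already settled. Dilution would protect nothing. I'll keep the 2 µM mix, stain all three densities together, and count spots in three dimensions with the same settings throughout.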